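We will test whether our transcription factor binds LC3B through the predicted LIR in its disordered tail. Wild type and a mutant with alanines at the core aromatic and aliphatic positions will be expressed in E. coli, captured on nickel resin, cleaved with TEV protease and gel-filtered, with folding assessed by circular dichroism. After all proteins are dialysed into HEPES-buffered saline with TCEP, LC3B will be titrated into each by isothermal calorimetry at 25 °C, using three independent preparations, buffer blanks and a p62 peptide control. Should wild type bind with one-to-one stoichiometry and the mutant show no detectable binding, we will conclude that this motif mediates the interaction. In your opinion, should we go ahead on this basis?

For this conclusion to hold, the heat must reflect LC3B binding, and its disappearance must reflect loss of the motif's contacts. I'll start with whether the mutations could abolish binding indirectly. The two core residues normally occupy hydrophobic pockets on LC3B, and replacing them in a disordered tail is unlikely to disrupt a distant folded domain. Circular dichroism would miss subtle local changes, but together with gel filtration it should reveal gross misfolding or aggregation.

A flat calorimetry trace can also mean binding with almost no enthalpy change at 25 °C. That would concern me if the wild type were silent. Here the conclusion requires a measurable wild-type isotherm, and it would be quite a coincidence for removing both anchors to preserve affinity while cancelling the heat. Weak residual binding could escape detection, but that wouldn't overturn the motif's main role.

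Buffer mismatch and dilution heats are covered by dialysis and blanks, while TCEP limits disulfide formation. Cleavage makes a tag-mediated interaction unlikely, and the p62 peptide establishes that the LC3B can bind. Disordered tails can be clipped in E. coli, but substantial loss of the wild-type motif should shift the apparent stoichiometry, and complete loss confined to the mutant across three preparations seems unlikely.

Bacterial protein will lack the phosphorylation that strengthens some LIR interactions. That could explain a failure to see wild-type binding, but it wouldn't undermine the positive result you specify. Likewise, whether the proteins meet in cells is a separate question from which motif supports their direct interaction.

I would go ahead as planned. If wild type binds one-to-one and the mutant shows no detectable binding at comparable concentrations, I'd be quite confident that this motif mediates the interaction between the purified proteins, with little risk that an artefact explains the difference.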